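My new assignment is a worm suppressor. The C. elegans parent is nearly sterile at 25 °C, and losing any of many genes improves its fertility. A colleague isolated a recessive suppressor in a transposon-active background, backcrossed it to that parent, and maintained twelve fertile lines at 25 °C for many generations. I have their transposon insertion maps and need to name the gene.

Those warm plates rewarded any suppressor, and the transposons were still moving. As with new restorers in CMS-S maize, a fertile line could owe nothing to the original mutation. If I demand twelve matches, that line vetoes the right gene.

I will keep nonparental insertions found in ten or more lines, even if some match perfectly. That cutoff is provisional until further genotyping shows how common exceptions are. I will confirm absences by PCR and run complementation tests against the original isolate. A different suppressor leaves my candidate intact, whereas an allelic noncarrier counts against it.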